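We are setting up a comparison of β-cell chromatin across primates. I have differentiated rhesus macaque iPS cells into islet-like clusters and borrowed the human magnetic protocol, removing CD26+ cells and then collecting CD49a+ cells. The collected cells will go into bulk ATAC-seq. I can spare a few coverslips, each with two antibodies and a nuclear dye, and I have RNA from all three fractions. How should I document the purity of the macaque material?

Spend your two antibodies on insulin and somatostatin. It is natural to expect δ cells to wash through, but in human stem-cell-derived islets they can be collected with β cells and form a sizable minority. Pairing insulin with glucagon, NKX6.1 or SLC18A1 would leave them anonymous, and their open chromatin would be read as β chromatin. The human evidence is thin and mixed, and macaque cells may sort differently, so test each preparation.

1. Confirm that both antibodies work on macaque pancreas sections.
2. Seed the sorted cells well apart, so that adjacent cells are not mistaken for one cell with both hormones. Apply both antibodies and DAPI.
3. Assign several hundred cells to four classes: insulin-only (presumptive β), somatostatin-only (δ), double-positive (polyhormonal) and double-negative (other).
4. Divide each class by the total DAPI count. Report the first as estimated β purity and the second as δ carryover. The 95% counting margin for a fraction p among n cells is about 1.96 × √(p(1−p)/n). For p = 0.10 and n = 400, that is about three percentage points.
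5. Run qPCR for INS, GCG and SST on the CD26+, CD49a+ and flow-through RNA, using macaque-matched primers. If SST is highest in the CD49a+ fraction, that supports co-purification. INS enrichment alone cannot establish purity.
6. If double-negative cells are common or GCG stays high, stain another coverslip for SLC18A1 and glucagon.
7. Where carryover is substantial, describe the material as β-enriched with δ cells. Compare δ fractions across species, because unequal mixtures can resemble evolutionary differences, particularly near SST and HHEX. Add the fraction as a covariate if you have enough replicates.
8. Before attributing an important gene's activity to β cells, stain its product alongside each of the two hormones. Little or no signal in δ cells argues against them as the source.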